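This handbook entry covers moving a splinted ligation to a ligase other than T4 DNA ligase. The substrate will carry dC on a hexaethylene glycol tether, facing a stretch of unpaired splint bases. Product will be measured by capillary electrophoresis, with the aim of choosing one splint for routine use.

1. Avoid arbitrary filler. With T4 DNA ligase, six adenines give roughly 10 to 40 times less product than six thymidines, so check your enzyme.
2. Compare two- and six-base spacers of both bases in duplicate at 2, 6 and 20 hours, because gaps change with time.
3. Start with slight ligase excess and at most 33 µM ATP, since high ATP strands T4 reactions as adenylate.
4. Include mismatched splints to expose misjoining.
5. Keep two thymidines if they lead with good yield and reject mismatches. Otherwise, choose from one to eight thymidines screened alongside two adenines.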